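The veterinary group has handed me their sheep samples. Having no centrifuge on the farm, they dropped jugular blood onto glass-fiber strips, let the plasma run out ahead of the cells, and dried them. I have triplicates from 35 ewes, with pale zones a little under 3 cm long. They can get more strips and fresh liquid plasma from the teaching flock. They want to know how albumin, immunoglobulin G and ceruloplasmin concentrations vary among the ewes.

The usual move would be to punch clean plasma just past the red cells and convert area to volume. That assumes every spot yields the same amount. On these strips, the nearest 5 mm can give close to twice the protein per area of the rest, so I could end up ranking ewes by where my punch landed. A lack of pink would tell me little, because ordinary plasma proteins follow the gradient too.

What I know about this comes from sparse human evidence, and sheep blood may spread differently. I will start with three strips each from at least two teaching animals, slice them every 5 mm from the red-cell edge, and plot raw recovery per area to see where it settles. Normalizing at this stage would hide the very thing I am looking for.

Unless that plot argues for other distances, my cuts go at 5 and 20 mm, straight across and inside the plasma zone. The near band goes in the bin, and the whole 15 mm piece goes into extraction. Yield keeps easing downward along it, so placement must match every time. Markedly anemic ewes or different loading volumes would need another map.

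For volume, I will multiply area by a factor worked out against the flock's matched liquid plasma. I cannot assume a human factor applies.

Then I will graph how far each protein sits from its replicate mean, in relative terms, for each strip. If they rise and fall together, I will multiply each response by mean total protein across strips divided by that strip's total. The raw numbers stay in the report, since ewes can truly differ in total protein and scaling across animals would erase that.

Last, I want each target's coefficient of variation under 20%, along with its strip-to-liquid ratio in several sheep. A handsome overall correlation could still hide one badly recovered protein.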